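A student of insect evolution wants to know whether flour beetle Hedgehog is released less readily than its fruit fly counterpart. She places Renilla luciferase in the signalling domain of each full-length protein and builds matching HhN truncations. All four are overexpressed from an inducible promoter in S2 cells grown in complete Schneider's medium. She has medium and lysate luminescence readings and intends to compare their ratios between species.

Question 1. Why might those ratios mislead her?

Hedgehog matures through a self-cleavage that uses cholesterol. Her host cells cannot make it, and serum may not meet the demand. Precursor then remains in the endoplasmic reticulum and inflates the lysate reading. A protein that is simply more highly expressed, and so less completely processed, could appear more firmly anchored.

Question 2. What should she do differently?

She should supply all four cultures with water-dispersible cholesterol for five days before induction and during expression, starting at the supplier's 1× strength. After testing 0, 0.5×, 1× and 2×, she should calculate f = processed/(processed + precursor) from lysate blots. The working dose is the lowest that brings both full-length proteins to a plateau in healthy cells. She should report it and f beside the ratios.

Question 3. How would she recognize that supply had been limiting?

Full-length cleavage and secretion would increase together, beyond any effect of carrier alone, while HhN secretion would not. This response is known for the fly fusion but is only a reasonable expectation for the beetle protein, so she must check each separately.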